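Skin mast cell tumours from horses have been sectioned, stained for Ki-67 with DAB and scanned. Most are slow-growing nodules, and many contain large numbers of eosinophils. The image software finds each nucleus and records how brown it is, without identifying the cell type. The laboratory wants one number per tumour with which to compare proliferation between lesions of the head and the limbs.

Granulocytes often take on weak, nonspecific DAB colour, while clearly labelled tumour nuclei tend to be darker. A count of all brown nuclei therefore has two sources.

Suppose area A contains T tumour cells, of which a fraction p score positive, and N other cells, of which a fraction q score positive. Then:

Measured positive fraction = (pT + qN)/(T + N).

Subtracting p gives the bias, (q − p)N/(T + N). If q is zero, the other cells dilute the score. Whenever q exceeds p, they inflate it, which happens easily in a slowly proliferating tumour.

Dividing by area gives (pT + qN)/A, so the false count qN survives. We must shrink q itself. Because the unwanted colour is mostly faint, demanding dark staining should cut q proportionally more than p. This leads to the procedure.

1. Outline each whole tumour, leaving out ulcers, adnexa, large vessels and lymphoid aggregates.
2. Grade inflammatory cells relative to tumour cells as negligible (under 1%), mild (1–10%) or marked (over 10%).
3. Read mean DAB at each nuclear centre. With 0 darkest and 255 palest, start with strong below 70, moderate 70–120, weak 120–170 and negative above 170.
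4. Tune the limits on inflamed equine slides until recognisable granulocytes miss the strong class and clearly labelled tumour nuclei stay in it. This step matters most. Compare staining protocols and scanners before fixing the limits.
5. Report **strong nuclei ÷ tumour area in mm²**. Retain percent positive and every class count, since paler proliferating cells are lost.
6. Check eosinophil-rich overlays and manual counts. Flag markedly inflamed tumours as unreliable, and repeat the comparison without them.

Reactive stroma also labels, so enrichment for tumour cells is probable but needs KIT/Ki-67 double labelling to confirm. If your granulocytes prove unstained, the restriction offers less. Manual hotspot cutoffs do not apply to this measure.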